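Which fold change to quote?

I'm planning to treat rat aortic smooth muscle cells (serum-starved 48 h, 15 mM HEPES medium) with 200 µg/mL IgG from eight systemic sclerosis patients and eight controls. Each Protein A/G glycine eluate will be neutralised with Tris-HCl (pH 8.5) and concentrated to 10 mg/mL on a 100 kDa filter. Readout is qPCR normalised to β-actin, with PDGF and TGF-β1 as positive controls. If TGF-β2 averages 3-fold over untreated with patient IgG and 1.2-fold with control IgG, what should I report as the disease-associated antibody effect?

The 3-fold rise over untreated cells includes the disease-associated effect plus anything caused by adding human IgG and its buffer. Control IgG captures those shared contributions, making it the appropriate denominator.

Residual glycine and Tris could conceivably alter TGF-β2 expression, since concentrating on a filter does not lower their concentrations. However, going from 10 mg/mL to 200 µg/mL is a 50-fold dilution. A typical 0.1 M glycine eluate would contribute roughly 2 mM glycine and a few millimolar Tris, already neutralised and entering medium buffered with 15 mM HEPES. Any pH or osmotic change should be slight. Both groups also receive the same carryover, and the control response of only 1.2-fold leaves little room for a buffer effect that could explain the patient result.

The figure to report is therefore about 2.5-fold higher TGF-β2 mRNA with patient IgG than with control IgG, from 3 divided by 1.2. Its confidence interval should be calculated on the ΔCt scale, using the eight donors per group, and then converted to fold change. The 3-fold and 1.2-fold values over untreated cells can be shown alongside for context.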